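A neuroscientist naturally assumes that a calcium indicator brightening through a mouse's skull means neural activity. I read today that running can brighten even a calcium-insensitive protein, possibly because vessels constrict and less blood absorbs the light. My general note is that surrounding tissue can write into the target's channel.

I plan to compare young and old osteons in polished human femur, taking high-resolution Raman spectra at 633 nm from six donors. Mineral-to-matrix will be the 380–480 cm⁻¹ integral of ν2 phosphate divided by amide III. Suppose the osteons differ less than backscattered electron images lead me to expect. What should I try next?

Here again one channel samples several materials, and a single total cannot say which contributed. Organic matrix is my counterpart of blood, although it adds scattering where blood absorbs, so I can try separating it by spectral shape. It inflates the mineral-poor young osteons proportionally most, which could explain some lost contrast.

The known intruder is a shoulder near 393 cm⁻¹, covering roughly 380–410 cm⁻¹. Narrowing my window would leave some organic signal, and resting the baseline on the shoulder would cut away phosphate. I will instead refit the fluorescence-corrected spectra over 375–500 cm⁻¹, using one organic Gaussian near 392 cm⁻¹ and four phosphate Gaussians. Once the residuals at the shoulder are featureless, I will sum the phosphate four alone.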